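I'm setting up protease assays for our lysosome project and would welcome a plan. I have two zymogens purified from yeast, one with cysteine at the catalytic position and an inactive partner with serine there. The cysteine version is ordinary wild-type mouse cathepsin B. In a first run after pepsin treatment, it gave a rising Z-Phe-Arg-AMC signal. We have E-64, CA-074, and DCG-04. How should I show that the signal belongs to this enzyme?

Use inhibitor sensitivity as a requirement, in the usual way. That requirement can mislead when someone restores the cysteine in a naturally inactive paralog, because its other substitutions may leave it active but poorly inhibited. Your cysteine protein is wild-type cathepsin B, so that concern does not apply.

1. Handle both proteins identically. Include substrate blanks, unprocessed zymogen, and a pepsin-only mock to reveal background. Add commercial cathepsin B as a reagent check.
2. Activate with immobilized pepsin at pH 4, sampling over about an hour, and choose the earliest time giving full activity. Stop with 10 µM pepstatin A and spin out the beads. Check on a gel that both proteins were processed and survived.
3. Begin with 200 µL wells containing about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate buffer at pH 5.5. Read for thirty minutes at room temperature and fit the initial slopes. Dilute the enzyme if the traces bend early, and confirm that rate follows concentration.
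4. In separate wells, preincubate enzyme for fifteen minutes with 10 µM E-64, 10 µM CA-074, or vehicle before adding substrate. E-64 tests for a cysteine protease of this family, and CA-074 points more specifically to cathepsin B.
5. Subtract the blank from every slope and divide each inhibited value by the vehicle value. Both inhibitors should leave almost nothing.
6. For further confirmation, label with DCG-04. Expect a band at the mature enzyme's size that disappears with E-64 pretreatment.

Assign the signal to your enzyme when inhibition is nearly complete and the serine protein and mock remain at background. If substantial activity survives, repeat with fresh inhibitor. If it persists while the commercial enzyme is silenced, suspect a contaminating protease and repurify before collecting project data.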